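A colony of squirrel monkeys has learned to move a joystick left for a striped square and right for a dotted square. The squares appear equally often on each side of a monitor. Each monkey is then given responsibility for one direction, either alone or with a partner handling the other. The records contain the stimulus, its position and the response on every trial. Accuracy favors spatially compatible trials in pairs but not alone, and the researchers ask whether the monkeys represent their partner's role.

Let H be the probability of responding to one's own square and F the probability of responding to the other. Half the trials require action and half require withholding, so accuracy is (H + 1 − F)/2. Writing c for compatible and i for incompatible, the effect is

D = [(Hc − Hi) − (Fc − Fi)]/2.

Two-choice training never rewards stillness, so a lone monkey may always push. All four rates then equal one, both accuracies equal 1/2, and D = 0 however susceptible the monkey is to position. Comparing a joint effect with this zero can create a misleading interaction.

It follows that H and F must be tabulated first, for every animal and condition. If both approach one, reward correct responses and correct withholding with central stimuli, gradually extending the wait to the full test window. Retest all conditions, confirm that H clearly exceeds F, and fit a binomial mixed model.

D is now free to vary, and a solo effect would show that a partner is unnecessary. Support for that outcome is slim and inconsistent across laboratories, so check it in the retest. A failed control that cannot be repeated leaves co-representation undecided.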